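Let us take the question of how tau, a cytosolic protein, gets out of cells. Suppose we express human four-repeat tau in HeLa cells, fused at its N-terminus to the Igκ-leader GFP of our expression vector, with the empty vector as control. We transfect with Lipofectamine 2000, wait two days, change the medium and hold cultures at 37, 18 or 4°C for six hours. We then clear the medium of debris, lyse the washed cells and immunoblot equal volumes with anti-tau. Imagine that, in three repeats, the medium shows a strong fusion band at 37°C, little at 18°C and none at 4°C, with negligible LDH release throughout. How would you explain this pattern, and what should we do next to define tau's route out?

I start with what the ribosome makes first, which is the Igκ leader. That is a signal peptide, so it will direct the whole GFP–tau fusion into the endoplasmic reticulum as it is translated. Native tau has no such signal and stays in the cytosol.

The temperatures then make sense. Cargo moves through the ER and Golgi at 37°C, largely stalls around the Golgi at 18°C, and stops at 4°C. Negligible LDH tells me the cells are intact, but the empty vector cannot say anything about tau's own route, and its GFP should be secreted too.

I also wonder whether misfolded GFP could carry tau out. To matter, that inefficient route would have to rival a dedicated signal peptide, which is very unlikely. Swapping the fluorescent tag while keeping the leader would leave the problem in place.

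So I read this as conventional secretion imposed by the vector, which says nothing about how cytosolic tau escapes. I would expect brefeldin A to block it and an anti-GFP blot of the control medium to show the same temperature pattern. Next I would reclone tau without the leader, preferably untagged, confirm that it is cytosolic, and repeat the temperature series with LDH measurements, keeping the present fusion as a positive control for brefeldin A. Release will probably be much weaker and may need ELISA or immunoprecipitation. If it exceeds leakage and resists brefeldin A, I would then separate vesicle-associated from free tau and use protease protection to narrow down the route.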